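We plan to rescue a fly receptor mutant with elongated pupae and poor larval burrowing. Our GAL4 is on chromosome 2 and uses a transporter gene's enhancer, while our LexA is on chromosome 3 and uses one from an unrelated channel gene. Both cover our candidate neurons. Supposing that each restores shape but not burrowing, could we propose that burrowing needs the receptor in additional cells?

You would be leaning on two matching failures, so ask whether one faulty component could produce both. If it could, the second adds little.

This can happen when both drivers carry a fragment of the studied gene's own enhancer. The fragment itself can disrupt one phenotype and hide its rescue, which calls for testing the drivers alone and changing enhancers. But your enhancers come from two different genes, neither of them the receptor, so there is no such fragment to follow you between experiments.

Go ahead and propose missing cells, with the ordinary alternatives of dose, timing, isoform and background, and try a broader driver next.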